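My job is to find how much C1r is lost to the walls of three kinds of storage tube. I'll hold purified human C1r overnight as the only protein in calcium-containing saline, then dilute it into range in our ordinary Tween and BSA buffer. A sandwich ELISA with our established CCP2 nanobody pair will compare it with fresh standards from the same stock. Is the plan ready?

I'll be treating lost signal as lost protein, which goes wrong if something covers the sites being probed. Amyloid fibrils grown with an amphipol polymer, for instance, can barely register with their usual dye, possibly because the polymer coats them. These nanobodies have their own version in serum, where calcium-dependent C1 probably conceals C1r and 5 mM EDTA is needed to reveal it. So the calcium in my saline catches my eye.

Calcium can't build C1 without C1q and C1s, though, and my tubes contain neither. Samples and standards are the same purified protein, with no C1 to break up.

The ordinary buffer will do. I'll run the assay as planned, and express the concentration from each tube as a fraction of what went in.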